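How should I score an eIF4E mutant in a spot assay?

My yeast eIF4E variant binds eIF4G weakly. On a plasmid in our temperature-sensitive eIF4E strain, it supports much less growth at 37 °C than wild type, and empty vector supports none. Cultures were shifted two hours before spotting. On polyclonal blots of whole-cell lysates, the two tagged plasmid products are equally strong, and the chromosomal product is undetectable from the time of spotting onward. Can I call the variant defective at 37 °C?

Scoring rescue directly against wild type can mislead when the heat-inactivated protein persists, either taking the partner from a weak binder or, in self-assembling proteins, covering up defects. Those cases need a depletion or deletion host. The effects vary between reports and need checking in each strain, but your blot has done that: the resident protein is gone throughout the assay.

Go ahead and compare the dilution series across independent transformants, then report that the variant supports growth less well than wild type at 37 °C.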